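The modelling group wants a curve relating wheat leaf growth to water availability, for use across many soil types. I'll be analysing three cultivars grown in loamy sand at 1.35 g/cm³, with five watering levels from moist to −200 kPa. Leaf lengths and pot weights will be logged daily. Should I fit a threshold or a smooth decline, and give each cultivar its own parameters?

Before choosing a shape, I should ask what else varies along my horizontal axis. All the points come from one material, whose other properties shift in step with the predictor. A curve fitted in those circumstances absorbs their effects, fits beautifully at home, and fails wherever the properties are linked differently.

Each step down in moisture here is a step up in mechanical resistance. My water coefficient would carry both, so the model could overpredict stunting in media that stay soft. It would also miss stunting in soil that is wet but strong.

The overlap could be large. Loamy sand this loose can go from about 0.3 MPa when moist to 1 MPa at my driest level. With water ample, 0.75 MPa costs wheat roughly a tenth to a fifth of its leaf length and a quarter to a half of its tillers. My cultivar parameters might chiefly describe sensitivity to impedance.

I'll ask for resistance, measured with a 2 mm, 30° cone, and matric potential to be calibrated against water content, so the weights track both. Entering both in a regression won't reliably separate such close companions, so I also need the cultivars in well-watered sand columns, loaded to 0.75 MPa or left at 0.2 MPa. If their proportional leaf losses match those in pots of similar strength, I'll deliver the curve as a drying response for this soil only, whichever shape fits.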